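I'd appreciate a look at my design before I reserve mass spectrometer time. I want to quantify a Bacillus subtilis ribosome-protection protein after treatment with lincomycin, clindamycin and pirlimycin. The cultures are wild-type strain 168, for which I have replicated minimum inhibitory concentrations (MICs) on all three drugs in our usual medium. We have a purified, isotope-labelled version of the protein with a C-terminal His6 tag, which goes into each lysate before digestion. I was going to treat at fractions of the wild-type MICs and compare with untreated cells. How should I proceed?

Go ahead with doses based on your wild-type MICs. Extra validation is needed when cells depend on a tagged resistance protein for survival. A tag can then weaken protection against one lincosamide more than another, and you would compare parent, tagged and knockout strains on each. Your His6 protein enters only after lysis. The cells meet the drugs with their native protein, and you already have MICs for that very strain.

1. Grow at least three independent cultures to early exponential phase, using the medium and temperature in which you measured the MICs.

2. Split each into a solvent control and a dose series for each drug, scaled to that drug's MIC. Run from below 1% to about half of the MIC, since induction may be strongest well before growth slows.

3. Follow optical density and harvest after a fixed exposure time. A short pilot time course will help you choose it.

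4. Lyse all samples alike, take equal amounts of total protein, and add the same known amount of labelled standard to each before digestion.

5. Quantify several peptides that are unique to this protein and shared by its native and labelled forms. Leave out the C-terminal peptide if the tag changes it. Confirm that the signals lie in the linear range.

6. Multiply each light-to-heavy ratio by the amount of standard added to obtain the amount of native protein. Divide treated values by their matched controls to obtain fold induction.

7. Plot induction and growth against dose for each drug separately. These antibiotics inhibit translation, so a low signal at a growth-inhibiting dose does not show that a drug cannot induce.

The resulting curves describe the native protein in wild-type cells, and you can report them that way without building or testing any further strains.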